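A hasty reader would judge a diluted synaptic antibody as good as ever, because the same proportion of its spots still falls on synapses. In fact, many synapses are no longer detected. Synaptic and stray spots fade together, possibly owing to how images are normalised and filtered, so their proportion hides the loss.

A divisor can also introduce something false. In supercritical fluid chromatography, an internal standard that reaches the mass spectrometer early may give unsteady signals, probably from a pulsing spray. Every compound divided by it then appears unsteady too. Both quotients mislead because the reference has behaviour of its own.

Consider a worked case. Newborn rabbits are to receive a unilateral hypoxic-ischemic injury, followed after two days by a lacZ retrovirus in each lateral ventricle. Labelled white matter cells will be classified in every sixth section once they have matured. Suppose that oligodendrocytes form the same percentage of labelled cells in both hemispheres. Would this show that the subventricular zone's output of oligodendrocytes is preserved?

The reference here is the labelled population, which depends on the cells available for infection. Like the total spot count, it could fall in step with the numerator, and a halved output would then be declared normal. The chromatographic match is looser, since that error is scatter. Replication reduces scatter, but leaves a consistently shrunken denominator uncorrected.

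There is specific reason to suspect shrinkage. In rat pups, injection at this interval marks fewer cells in the injured hemisphere, although its stem cell pool grows. The virus mostly infects dividing progenitors, whose acute death probably explains the deficit. Whether rabbits behave alike must be measured.

Count dividing subventricular cells at injection and labelled cells 48 hours later, and use these to forecast yield. Include hypoxia-only animals to validate the opposite hemisphere. At the endpoint, obtain R, the injured labelled total divided by the contralateral total, in the white matter being scored. The ratio of labelled oligodendrocyte numbers is R times the ratio of their fractions. With equal fractions it is simply R, so conclude that labelled output is preserved only if R is close to one.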